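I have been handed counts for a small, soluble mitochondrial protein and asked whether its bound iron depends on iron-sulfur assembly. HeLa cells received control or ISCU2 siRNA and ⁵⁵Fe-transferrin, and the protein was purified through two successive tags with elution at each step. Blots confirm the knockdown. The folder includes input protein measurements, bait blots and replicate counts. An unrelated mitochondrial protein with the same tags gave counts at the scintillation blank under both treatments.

Seeing ISCU2 beside ⁵⁵Fe makes me ask where the background comes from. Losing a core factor makes cells import iron and store it in mitochondria. When a large complex is counted directly on resin, that iron can come along, probably as aggregates, and counts can rise even though the cluster is gone. In that setting I would deplete the ligating subunits to test specificity without disturbing iron regulation.

Here the unrelated protein stays at the blank even under knockdown. Whatever extra iron these cells hold, it is not being carried through the purification. That fits a small soluble bait eluted twice. I can use the ISCU2 comparison as planned.

1. I will subtract the scintillation blank and divide each sample's counts by its input protein.
2. I will confirm that the bait from control cells lies clearly above the unrelated protein, so there is a signal to lose.
3. I will compare bait recovery on the blots. Proteins can become unstable without their cluster, so I will also express counts relative to recovered bait.
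4. I will divide the knockdown value by the control value within each replicate and report the mean and spread.

A clear fall in iron per unit of bait would support binding that depends on Fe-S assembly. If iron and bait fall together, I can only say that less protein was recovered. If nothing changes, I will consider whether the depletion was deep enough before drawing a negative conclusion. None of these outcomes identifies the cluster type, which needs spectroscopy or a structure.

Laboratories have had mixed experience with this contamination, so each purification needs its own check. Anyone repeating this should count the lysates and retain the unrelated bait under knockdown. For this folder the carryover control is already clean, and I will start on the ratios.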